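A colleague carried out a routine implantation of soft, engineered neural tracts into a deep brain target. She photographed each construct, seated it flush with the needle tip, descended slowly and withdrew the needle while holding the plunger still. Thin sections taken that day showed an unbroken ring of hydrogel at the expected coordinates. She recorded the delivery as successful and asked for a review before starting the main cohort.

The sections establish placement, but an intact shell can surround crushed contents. Holding the plunger still protects only the release. During descent, tissue presses into the open bore, and a flush graft is squeezed between it and the plunger.

She should repeat the pilot with a tear-open sheath:

1. Seal one end of closely fitting polymer tubing, long enough to grasp at full depth. Trim the seal to 0.5 mm and cut it three times parallel to the tubing.
2. Tune it in gel so that it opens only when gently pulled.
3. Fit a sterile sheath over the loaded needle, insert through opened dura and immobilise the needle.
4. Draw the sheath up to split the seal, then remove needle and sheath with the plunger held stationary.

She should then image immunolabelled, cleared slabs about 2 mm thick from immediately collected brains. Success means distinct cell body and axon zones, with axons spanning the lumen as in her photographs. This check matters because the benefit has not been quantified, and the sheath enlarges the track.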